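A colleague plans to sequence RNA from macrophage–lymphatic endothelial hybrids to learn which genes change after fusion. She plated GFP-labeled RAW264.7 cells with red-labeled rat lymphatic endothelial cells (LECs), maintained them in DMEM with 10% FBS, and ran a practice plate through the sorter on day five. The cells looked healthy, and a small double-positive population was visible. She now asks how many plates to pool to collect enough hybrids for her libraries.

Pooling more plates is the usual answer to a rare population, but her medium is probably why it is rare. In 10% FBS, hybrids are so scarce that doublets and macrophages carrying engulfed material could dominate the libraries. She should withdraw serum before scaling up, which can raise the double-positive fraction more than tenfold.

In each well of a 6-well plate, she should seed 50,000 macrophages and 125,000 LECs in DMEM with 5% FBS. After overnight attachment, she should wash three times with calcium- and magnesium-free DPBS. The next five days are spent in low-glucose DMEM with 1% low-endotoxin, fatty-acid-free BSA, without serum or endothelial growth factors.

One pilot plate will give the yield of live, single, double-positive cells, and dividing her required cell number by that yield gives the plate count. Before sequencing, she should confirm multiple intact nuclei and both labels throughout the cytoplasm, because starved LECs can die and be eaten. She also needs equally starved monocultures as references, or starvation responses will look like consequences of fusion.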